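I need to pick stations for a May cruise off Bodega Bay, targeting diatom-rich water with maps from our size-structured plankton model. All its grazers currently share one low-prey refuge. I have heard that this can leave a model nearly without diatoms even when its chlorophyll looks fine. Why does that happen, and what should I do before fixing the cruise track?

Possibly a shared refuge protects diatoms too little from large grazers, though that explanation is conjecture. The effect itself is clear in one California Current model: diatoms rank last, and other groups supply the chlorophyll. Raising the shared threshold doesn't cure it.

Compare your coastal group biomass with earlier cruises. If diatoms are short, rerun with grazing stopping below T = 0.012·V^0.27 mmol C/m³ for each grazer of volume V (µm³), which makes them dominate that model's coast. Large zooplankton will be sparse. If diatoms rebound and the rest suits your sampling, draw the track from that run.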